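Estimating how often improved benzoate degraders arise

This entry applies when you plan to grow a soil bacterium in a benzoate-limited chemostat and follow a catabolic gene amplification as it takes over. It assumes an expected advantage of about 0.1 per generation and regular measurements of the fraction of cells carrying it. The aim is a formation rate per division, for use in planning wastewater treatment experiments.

Most people begin by fitting Wright–Fisher and checking that it recovers parameters from its own simulations. It passes that check, yet on simulated chemostat sweeps of this strength its rate is three to five times too large, even at the right effective population size. The excess might reflect timing errors from neglecting overlapping generations and nutrient-dependent growth, or it might come from start-up growth before the generation count begins. Use the following procedure.

1. Model the chemostat itself, since matching the generating process is what removes the bias. Use gᵢ = rᵢS/(S + k) for growth, dxᵢ/dt = xᵢ(gᵢ − D) for cell density, and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y for benzoate.
2. Supply your own maximum growth rate r, half-saturation constant k, dilution rate D, feed concentration S₀ and yield Y, so that the simulation describes your vessel.
3. Include the ancestor, the amplification and other beneficial mutants, because all compete for benzoate.
4. Draw Poisson counts of divisions, washouts and mutations in short time steps, because chance governs rare lineages.
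5. Take ln(2)/D as one generation and s = ln(2) × (r_variant/r_ancestor − 1), to keep units consistent.
6. Fit rate and s jointly by simulation-based inference, such as neural posterior estimation, which needs no explicit likelihood.
7. Before relying on Wright–Fisher as a shortcut, fit it to about five chemostat trajectories with known parameters near yours, since its bias may vary with culture settings. Record interval coverage and the ratio of estimated to true rate. Keep it if it passes. If it fails and you cannot switch, try dividing by that ratio and see whether the correction holds on new simulations.
8. Name the model in your report, because the rate depends on it until measured directly, and competition assays confirm only s. By default, plan the wastewater experiments with the chemostat-model rate.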